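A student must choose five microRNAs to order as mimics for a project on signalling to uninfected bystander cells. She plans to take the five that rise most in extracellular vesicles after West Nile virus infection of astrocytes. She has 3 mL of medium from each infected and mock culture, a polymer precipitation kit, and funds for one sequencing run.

**What could misdirect her order?**

Virions precipitate alongside vesicles, so her top hits could include virion-associated host RNA, which filtering viral reads cannot identify.

**How should she prepare the medium?**

She should clarify every sample, mock included, add RNase A to 1 U/mL, and heat at 56°C for an hour. She then spins at 3,000 × g for 15 minutes and precipitates the supernatant. Evidence is limited, so she should first verify viral clearance and vesicle survival.

**Why combine heat and enzyme?**

Heat opens virions while surviving vesicles shield their cargo. Without RNase, viral RNA traces remain.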